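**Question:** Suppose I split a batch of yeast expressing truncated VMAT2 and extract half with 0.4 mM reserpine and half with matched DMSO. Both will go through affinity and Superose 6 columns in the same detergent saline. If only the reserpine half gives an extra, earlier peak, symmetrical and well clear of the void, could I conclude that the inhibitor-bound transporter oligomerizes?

**Accepted answer:** Most people would ask about aggregation, but a symmetrical peak away from the void argues against it.

The real difficulty is that you are reading composition from size. A treatment applied in a crude extract can change which neighbours a protein keeps, and the resulting particle need not contain the additive at all.

Early reserpine can move VMAT2 into a complex with yeast cytochrome c oxidase, while the pocket ends up vacant after drug-free columns, despite the drug's near-irreversible reputation. Why is unknown. Both "inhibitor-bound" and "oligomerizes" could therefore be wrong. Reports from other labs are mixed, so test each claim.

For identity, look for yellow colour and extra gel bands, then search mass spectrometry data against the yeast proteome. For occupancy, give part of the purified peak 100 µM reserpine, in molar excess, for two hours on ice. It needs no proton gradient to bind. Compare cryo-EM maps with and without this dose, and call a sample bound only where you see ligand density.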